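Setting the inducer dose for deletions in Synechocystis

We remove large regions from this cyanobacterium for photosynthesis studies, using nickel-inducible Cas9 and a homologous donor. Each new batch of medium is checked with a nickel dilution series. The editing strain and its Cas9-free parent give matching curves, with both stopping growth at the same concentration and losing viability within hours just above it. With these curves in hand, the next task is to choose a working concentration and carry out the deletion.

Use the highest concentration that permits healthy growth. Briefly exceeding the growth limit is useful when Cas9 expression sets that limit and the parent tolerates much more inducer. Here the parent is equally sensitive, so the limit comes from nickel itself, and a severalfold pulse would just poison the culture.

1. Grow the starter with selection and no added nickel, so that cutting does not favor escape mutants early.
2. Wash and induce at the working concentration for the usual period. Omit any antibiotic whose marker is lost on repair, because edited cells will be sensitive.
3. Keep an uninduced culture alongside, to show what induction contributes.
4. Plate without added nickel, which lets the cells recover from metal stress.
5. Screen about 3/p colonies for an expected frequency p. At 3%, 100 colonies gives roughly a 95% chance of success.
6. Confirm by PCR from outside the arms and by sequencing. Restreak until the wild-type allele is undetectable, because this organism carries multiple chromosome copies.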